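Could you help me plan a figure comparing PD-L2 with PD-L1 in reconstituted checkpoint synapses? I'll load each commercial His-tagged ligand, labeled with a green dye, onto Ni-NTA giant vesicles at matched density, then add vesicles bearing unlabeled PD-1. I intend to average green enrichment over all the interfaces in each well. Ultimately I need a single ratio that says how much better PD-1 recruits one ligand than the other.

That average would mislead you, because PD-L1 joins vesicles and concentrates between them without PD-1. PD-L2 needs its own check. Image each ligand alone at your matched density, with a lipid dye. Divide interface intensity by the sum of both free-membrane intensities. A ligand scoring above both the dye and a CD58-only sample binds itself.

Next, mark the PD-1 vesicles with a distinct lipid dye and score only their interfaces with ligand vesicles. Repeat with marked vesicles lacking PD-1. Calculate your ratio from the PD-1 interfaces once each ligand clearly exceeds its receptor-free control.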